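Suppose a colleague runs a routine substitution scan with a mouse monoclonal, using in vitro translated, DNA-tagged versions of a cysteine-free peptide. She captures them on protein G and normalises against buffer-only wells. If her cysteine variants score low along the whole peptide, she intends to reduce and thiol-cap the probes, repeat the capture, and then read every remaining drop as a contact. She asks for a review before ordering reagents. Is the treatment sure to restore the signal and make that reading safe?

No. Reduction and capping are the first thing to try, but rescue is not assured. In untreated probes of this kind, one introduced cysteine can lower enrichment even outside the epitope, creating false contacts that survive buffer normalisation. Disulfides are only one possible cause. Poorer translation is another, and capping would not replace peptide that was never made.

If she needs the signal, she should reduce and cap the probes, remove the reagents before adding antibody, and run untreated probes alongside. Both sets should include wild type and cysteine, serine and alanine variants at about five distant flanking positions, in triplicate. Rescue would implicate thiol chemistry. Without rescue, she should check probe yield and measure binding to synthetic peptides.

Even full rescue would not make every remaining drop a contact, because other flanking substitutions can shift scores widely. She can also finish the map without any treatment. She should set cysteine variants aside if they stay consistently low in the flanks, and call contacts only where several chemically different substitutions agree.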